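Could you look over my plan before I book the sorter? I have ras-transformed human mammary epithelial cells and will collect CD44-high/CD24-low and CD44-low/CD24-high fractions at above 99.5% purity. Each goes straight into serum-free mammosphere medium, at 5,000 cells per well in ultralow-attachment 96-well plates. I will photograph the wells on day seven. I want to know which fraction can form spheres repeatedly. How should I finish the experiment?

Sphere counts arise because stem-like cells can grow without anchorage, while most non-stem cells die. That selection is exactly what you want to measure.

Mammosphere medium causes trouble when it is used to expand attached cells. Within two weeks, the stem-like fraction can produce epithelial CD44-low/CD24-high cells, and the sorted non-stem fraction is lost. Such expansion calls for supplemented medium with 10% serum, which can hold both phenotypes for about a month. Your cells go directly into ultralow-attachment wells and never grow attached, so proceed as planned.

1. Seed equal numbers of viable single cells in replicate wells.
2. Count spheres on day seven, using one size threshold throughout.
3. Dissociate them, reseed at the same density and count again a week later.

Expect the CD44-high/CD24-low cells to form spheres again and the others to leave only tiny aggregates. Read this as sphere-forming ability in the usual way. Results differ between laboratories, so confirm the pattern with an independent sort.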